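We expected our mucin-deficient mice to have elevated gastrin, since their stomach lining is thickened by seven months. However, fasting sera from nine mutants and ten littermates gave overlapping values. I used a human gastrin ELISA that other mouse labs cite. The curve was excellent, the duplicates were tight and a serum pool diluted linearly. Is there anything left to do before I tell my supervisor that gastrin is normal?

Yes, find out whether the kit can see high gastrin in a mouse. At least one published human ELISA can miss it, though how widely this applies is unknown. Linear dilution may reflect a cross-reacting substance, and human standards test only the human hormone.

Borrow sera from several mice with established hypergastrinaemia and their matched controls, and run them alongside spike and dilution checks. If the known elevation appears at about its expected size, interpret your comparison. If it vanishes or shrinks badly, remeasure unthawed aliquots by a radioimmunoassay validated in mice. Until then, tell your supervisor the question is open.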